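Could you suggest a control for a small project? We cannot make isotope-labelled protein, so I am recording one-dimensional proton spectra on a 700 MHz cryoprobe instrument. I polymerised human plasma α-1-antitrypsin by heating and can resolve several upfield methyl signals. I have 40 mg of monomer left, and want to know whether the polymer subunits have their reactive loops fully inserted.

Turn some of that monomer into a reference by cleaving it with chymotrypsin. This cuts at P1–P1′, so a complete strand enters sheet A. Glu-C would waste less protein, but its P5–P4 cut leaves the strand four residues short and displaces nearby methyl signals by up to about 0.3 ppm. You could easily blame that mismatch on polymerisation.

1. Try a small digest first, allowing for heavy losses as covalent complex.
2. Incubate one mole of bovine chymotrypsin per 1.5 moles of antitrypsin overnight at 37 °C, then add serine protease inhibitors.
3. Separate by anion exchange in 20 mM Tris, pH 8.0, with 0–1 M NaCl. Keep fractions showing only free cleaved protein on SDS-PAGE.
4. Record reference and polymer in identical buffer at 328 K, and overlay the signals of valines 145, 173, 311 and 321.

Using your own batch keeps variant and glycosylation matched. Agreement supports full insertion, although a handful of peaks is modest evidence and says little directly about how subunits connect.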